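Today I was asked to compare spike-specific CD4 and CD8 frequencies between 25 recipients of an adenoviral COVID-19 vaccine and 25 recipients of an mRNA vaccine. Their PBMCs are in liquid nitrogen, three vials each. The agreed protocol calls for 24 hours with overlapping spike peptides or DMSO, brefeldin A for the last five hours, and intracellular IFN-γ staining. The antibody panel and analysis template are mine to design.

My main worry is counting cells that never recognised spike. Specific T cells secrete IFN-γ early, and that drives mucosal-associated invariant T (MAIT), γδ and NK cells to join in. After a full day, I should expect that these followers could be most of the producers. They won't respond this way in DMSO, so I can't subtract them, and they gain CD69, so that marker won't screen them out.

CD8 should suffer most, since most MAIT cells sit there. Suppose they fill 8% of the gate and a tenth respond. A true 0.4% would appear as 0.92 × 0.4% + 0.08 × 10%, or nearly 1.2%. MAIT abundance differs by person, age and sex, so the error needn't cancel between vaccine groups.

Here is my procedure.

1. I'll ask to shorten stimulation to about eight hours. If 24 is fixed, the exclusions below are mandatory.
2. I'll gate lymphocytes, singlets, live cells and CD3+ cells, leaving NK cells behind.
3. I'll remove TCRγδ+ cells.
4. I'll remove MAIT cells as Vα7.2+CD161-high, requiring both markers because each also occurs on conventional cells. An MR1/5-OP-RU tetramer would serve instead. Given a free channel, I'll also remove Vα24-Jα18+ invariant NKT cells.
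5. I'll split the remainder into CD4+ and CD8+ cells and gate IFN-γ in each.
6. I'll divide each positive count by its conventional parent count, then subtract that donor's identically gated DMSO frequency.

To check the template, I'll backgate all IFN-γ+ events by lineage and tabulate each donor with and without exclusions. MAIT frequency should be similar in peptide and DMSO wells. A drop could mean that cells have lowered their markers and slipped through.

I'll also pilot eight against 24 hours in several donors. The onset between those times is uncertain, so I won't assume that sixteen is safe. If I'm still unsure, I'll block the IFN-γ receptor with anti-CD119 at 10 μg/ml before adding peptides, alongside an isotype control. Bystander IFN-γ should shrink while the conventional response holds.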